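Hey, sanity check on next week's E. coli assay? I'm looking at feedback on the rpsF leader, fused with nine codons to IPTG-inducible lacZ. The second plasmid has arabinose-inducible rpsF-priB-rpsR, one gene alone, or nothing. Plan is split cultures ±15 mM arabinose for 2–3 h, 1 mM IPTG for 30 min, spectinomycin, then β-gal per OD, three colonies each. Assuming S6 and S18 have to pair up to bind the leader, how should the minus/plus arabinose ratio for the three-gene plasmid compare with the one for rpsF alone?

Let's imagine we get the wrong answer even though the empty vector looks fine, and work backwards. One thing that control can't see is the chromosome supplying S18. Could our extra S6 pair with it and repress, making S6 look sufficient? We would need a sizeable pool of spare S18, but most goes into ribosomes, and any extra complex would also turn down the native operon that makes it. We might get slight repression, but hardly what we get by overproducing both partners.

The other blind spot is a burden specific to the three-gene plasmid, which could lower lacZ synthesis without any leader binding. Dividing by OD only partly corrects for that. To mimic severalfold repression, though, we would need a large loss of protein synthesis, which should show up as much poorer growth in the ODs we already collect. A modest slowdown wouldn't explain it. If growth does collapse, an unrelated leader fused to lacZ would separate the two effects.

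Our timing helps, because the proteins accumulate for two to three hours before we induce the reporter. Most of the enzyme we measure is therefore made with the repressor already present.

So we expect the minus/plus arabinose ratio to be clearly higher for the three-gene plasmid, plausibly severalfold as a rough guess, while rpsF alone stays near the empty-vector value of about one. The other single genes should also be near that baseline. The plan is fine to run.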